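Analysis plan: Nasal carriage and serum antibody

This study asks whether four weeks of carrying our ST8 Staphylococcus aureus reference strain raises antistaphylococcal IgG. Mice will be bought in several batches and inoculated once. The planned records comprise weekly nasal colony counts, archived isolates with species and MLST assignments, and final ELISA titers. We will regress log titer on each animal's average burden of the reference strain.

Burden will equal total CFU times the fraction of colonies matching the stock by spa sequencing. MLST is insufficient because vendor mice can harbor ST8 residents and yield only those, so we could credit antibody to a strain that never established.

Every batch will have nasal and fecal cultures before inoculation, since the frequency of such carriage is unknown. Carrier cages will be housed and analyzed separately. Where baseline status is missing or residents share the stock's spa type, matches will require whole-genome confirmation before entering the regression.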